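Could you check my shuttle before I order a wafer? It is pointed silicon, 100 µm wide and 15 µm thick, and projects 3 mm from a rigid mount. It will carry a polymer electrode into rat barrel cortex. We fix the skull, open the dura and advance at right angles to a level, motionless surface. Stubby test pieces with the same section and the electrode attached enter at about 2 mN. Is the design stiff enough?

Yes, it should be. I would assume a free tip (K = 2) for a rounded, mobile nerve or ganglion, where the point can slide or the tissue can roll. You are entering flat, stationary cortex squarely, so keep the standard pinned-tip value, K = 0.7. With E = 169 GPa and I = wt³/12, your dimensions give a buckling load π²EI/(KL)² of about 11 mN, roughly five times your entry force. Check that this covers force scatter and etching tolerance, order the design as drawn, and film the first insertions to confirm clean entry.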